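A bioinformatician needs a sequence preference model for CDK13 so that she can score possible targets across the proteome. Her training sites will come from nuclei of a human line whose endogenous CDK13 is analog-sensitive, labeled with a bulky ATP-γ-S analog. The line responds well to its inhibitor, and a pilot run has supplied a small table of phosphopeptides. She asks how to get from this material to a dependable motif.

Before fitting anything, regenerate the sites with additional tagged analog-sensitive CDK13 expressed in that line, unless the pilot already shows strong specific labeling and known substrates.

The reason lies in how a row enters the table. Label accumulates according to active enzyme, substrate abundance and site vacancy, and only peptides above a detection threshold are recorded. An inhibitor response guarantees none of these quantities. Weak labeling thus leaves a few easily detected sites. A residue frequency p estimated from n sites has standard error √(p(1−p)/n), so quadrupling the sites would halve the uncertainty.

To raise n, confirm the added expression by immunoblot and verify that the tagged kinase pulls down cyclin K. Label nuclei, alkylate aliquots with p-nitrobenzyl mesylate, and require a clearly stronger thiophosphate ester blot. This check matters because evidence across kinases is thin. Retain sites shared by all replicates (at least two) and absent from wild-type-plus-analog and overexpression-plus-ATP controls.

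Excess enzyme may distort the motif, so refit using sites that decline upon inhibition at endogenous levels, including dual CDK12/13 inhibition. Never use undetected proteins as confirmed negatives.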